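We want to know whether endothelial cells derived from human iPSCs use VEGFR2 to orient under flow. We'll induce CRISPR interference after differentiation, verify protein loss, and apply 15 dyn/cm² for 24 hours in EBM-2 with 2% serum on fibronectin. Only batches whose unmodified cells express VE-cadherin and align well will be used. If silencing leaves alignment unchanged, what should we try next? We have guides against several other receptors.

Most people would question the cells' maturity, but you will only use batches that already perform the response you're studying.

What remains is that you would abandon a candidate after testing it against one fixed background. A cell's need for a protein can be conditional on its surroundings, and repeating the test with better reagents or new targets leaves that condition unexamined.

In your design the unvaried background is EBM-2. If it conceals a requirement, you would move on to other receptors, and perhaps report that stem-cell-derived endothelium senses flow differently from primary cells. Checking receptor activation wouldn't resolve this, because activation doesn't establish need.

In HUVECs, basal medium can decide the outcome. VEGFR2 knockdown impairs alignment and elongation in M199, even without growth supplements, but impairs neither in EBM-2 with 2% serum, where flow nevertheless phosphorylates the receptor. This rests on little evidence and has no known mechanism, so whether your cells share it is an open question.

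I would therefore vary the medium before the target. Split one differentiation into control and silenced groups in each of EBM-2 and M199, both with 2% serum. Switch four hours ahead, keep 15 dyn/cm², and check that controls stay attached and align in both. Include Tie-2 silencing as a likely positive control, since HUVECs need it in either medium. Repeat across batches and test for a medium-by-silencing interaction. A defect confined to M199 would indicate a conditional requirement, while no defect in either, with Tie-2 silencing effective, would justify turning to your other guides.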